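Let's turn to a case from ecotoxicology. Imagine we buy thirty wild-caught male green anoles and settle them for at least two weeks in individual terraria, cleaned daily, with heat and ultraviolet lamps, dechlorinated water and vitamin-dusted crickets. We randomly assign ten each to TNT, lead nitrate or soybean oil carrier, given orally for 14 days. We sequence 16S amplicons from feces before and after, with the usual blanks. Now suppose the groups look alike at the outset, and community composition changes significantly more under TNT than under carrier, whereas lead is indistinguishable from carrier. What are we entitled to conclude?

I'll follow the bacteria from the wild lizard to the final table. They first pass through at least two weeks of captivity, where uniform crickets and clean housing may remove some taxa and favour others. That drift could continue during dosing. To explain the result, though, it would have to be greater in the TNT animals, and these were randomly assigned, housed individually and similar at baseline. The carrier group measures that same drift, along with the effects of oil and handling. Acclimation limits how far I can extend the finding to wild anoles, but it does not account for the difference.

Next the bacteria meet the dose. TNT can be absorbed or reduced by gut microbes, and it may also alter appetite or gut transit. Any of these routes could change the community, but all are consequences of giving TNT, so they leave only the mechanism open. Lead may bind to food or precipitate in the gut, so its result applies to this dose and formulation.

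Finally, the bacteria leave in feces, and their DNA is extracted and amplified. Some mucosal organisms stay behind, and some cells resist lysis, but those losses apply to every group at both times. Could excreted TNT products bias amplification? They would have to survive DNA purification and then favour particular templates, whereas ordinary inhibition mostly lowers yield. That seems a much less likely explanation than a real shift. The final numbers are proportions, so a rising taxon has not necessarily grown in absolute abundance.

I conclude that 14 days of oral TNT altered fecal bacterial community composition in these captive male anoles beyond the change seen with carrier. Lead nitrate had no detectable effect under the conditions tested, although ten animals per group cannot exclude a smaller one. The data do not establish direct antibacterial action or harm to the lizards.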